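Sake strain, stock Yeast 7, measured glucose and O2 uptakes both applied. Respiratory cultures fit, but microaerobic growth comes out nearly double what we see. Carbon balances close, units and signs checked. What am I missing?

My best bet is r_1117, an unsupported mitochondrial aspartate transport reaction in Yeast 7. It allows a loop that inflates growth at high glucose-to-oxygen ratios, probably by supplying energy without respiration, so a respiratory fit can hide it.

Set `model.reactions.get_by_id("r_1117").bounds = (0, 0)`, leave the aspartate-glutamate exchanger intact, and rerun every culture. Microaerobic growth should drop while the respiratory fits barely move. If an excess remains, I'd check these in order:

- The network may still make ATP too cheaply. Set growth and maintenance to zero, close oxygen, supply one unit of glucose and maximize ATP hydrolysis. You should get 2, and zero without glucose. Also run parsimonious FBA on your worst culture and look for loops with fluxes far above glucose uptake. Block unsupported reactions in them one at a time, rerunning every culture.
- Carbon may be leaving by routes the model ignores. Your balance can close while the predicted products are wrong. Fix ethanol, glycerol, acetate and succinate at their measured rates, within error, and see whether growth drops.
- Maintenance may be too low, but raising it can't repair a loop. Check that a nonzero requirement is actually set, then fix growth at the measured value and maximize ATP hydrolysis to size the gap. Ethanol and weak acids can both raise it.
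- The cells may lack sterols or unsaturated fatty acids, which take oxygen to make. Add 10 mg/L ergosterol and 420 mg/L Tween 80 to one culture and see whether yield rises.

If the gap persists, try current Yeast-GEM with your strain's measured protein and carbohydrate content, repeat the loop check, fit microaerobic maintenance separately, and test it on a culture you left out.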